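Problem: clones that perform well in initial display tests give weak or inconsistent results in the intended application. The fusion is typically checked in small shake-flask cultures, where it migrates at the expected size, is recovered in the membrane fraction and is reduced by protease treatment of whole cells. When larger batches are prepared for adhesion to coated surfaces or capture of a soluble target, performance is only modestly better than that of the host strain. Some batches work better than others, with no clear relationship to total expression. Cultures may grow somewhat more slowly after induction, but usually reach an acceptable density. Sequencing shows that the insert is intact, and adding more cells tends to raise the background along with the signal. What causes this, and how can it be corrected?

Most likely, only a little fusion is exposed and folded, or only some cells display it. Membrane fractions also contain aggregates, and proteases enter leaky cells, sometimes sparing OmpA. Credit only fusion loss clearly exceeding that of a soluble periplasmic protein, such as SurA, in the same samples. Compare good and poor batches by flow cytometry, using anti-tag antibody, labelled target, propidium iodide and host controls.

1. Weak tag staining or many permeable cells suggests overloaded export. Use tenfold less inducer at 20 to 25 °C, and match aeration and harvest density between batches.
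2. A negative subpopulation suggests plasmid loss or uneven induction. Use fresh transformants and plate with and without antibiotic.
3. Tag staining without binding suggests misfolding or obstruction. Lengthen the linker or change anchors.
4. Good binding by flow implicates the application assay. Block with 1% BSA and wash more instead of adding cells.

Rescreen clones by target binding under production conditions.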